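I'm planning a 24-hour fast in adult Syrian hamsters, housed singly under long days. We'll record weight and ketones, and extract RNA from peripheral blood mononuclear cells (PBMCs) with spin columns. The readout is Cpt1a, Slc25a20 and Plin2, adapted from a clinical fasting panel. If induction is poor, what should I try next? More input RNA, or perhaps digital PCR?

Both options assume that genes selected in people will rise in your animal. Responses to the same stimulus aren't always conserved, and when an increase is absent, better sensitivity only measures its absence more precisely. You could use up your hamster RNA and still wrongly decide that the cells hadn't responded.

I can only suspect this for hamsters, but it can happen in mice. After 24 hours without food, their PBMCs may show lower Plin2 and no clear gain in Cpt1a or Slc25a20, although all three PPARα targets rise in fasted humans. The difference is unexplained, and other labs report mixed results.

I'd next try the readout recommended for mice, which is decreased Srebf1, Insig1 and Scd1, reflecting repression of the SREBP-1 pathway. Validate it with a small fed versus fasted pilot, running both panels at a fixed time of day. Use hamster PBMCs for this, since liver can behave differently, and check that fed levels are comfortably above your detection limit. If weight and ketones confirm the fast and those three transcripts fall across the group, adopt them as your controls.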